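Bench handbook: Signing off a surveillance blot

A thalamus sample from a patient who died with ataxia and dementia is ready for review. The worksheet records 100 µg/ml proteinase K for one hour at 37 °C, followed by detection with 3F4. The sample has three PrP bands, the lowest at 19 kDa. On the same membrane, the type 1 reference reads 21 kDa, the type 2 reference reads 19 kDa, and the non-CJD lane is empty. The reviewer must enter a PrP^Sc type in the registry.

1. Look at the enzyme dose and antibody before interpreting the size. A 19 kDa band can mislead when 1E4 is used after only 5–10 µg/ml proteinase K, since type 1 or protease-sensitive abnormal PrP can then resemble type 2. This sample received 100 µg/ml and was detected with 3F4, so that concern does not apply.
2. Confirm that the references behaved. The empty non-CJD lane shows that normal PrP was cleared, and the separation between the two positive references shows that the gel resolves the 2 kDa difference.
3. Compare the lowest sample band with the references. Use this band because it is unglycosylated, so sugars do not affect its migration. Here it lines up with the type 2 reference.
4. Enter type 2. A 19 kDa fragment that survives stringent digestion and reacts with 3F4 meets the conventional definition. An additional series of enzyme doses would consume tissue without addressing any open question.
5. Record the brain region, antibody and digestion conditions, so that later readers can see what supports the assignment.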